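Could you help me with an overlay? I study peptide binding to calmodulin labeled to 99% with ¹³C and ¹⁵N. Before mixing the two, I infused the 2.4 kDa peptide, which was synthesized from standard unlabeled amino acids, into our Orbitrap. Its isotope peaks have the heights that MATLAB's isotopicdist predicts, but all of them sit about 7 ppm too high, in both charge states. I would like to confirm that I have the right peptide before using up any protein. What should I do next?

Start with the instrument's calibration. In a labeling project, the simulator deserves suspicion when isotopicdist has had only its abundances changed to nearly full enrichment. It can then misplace peptide peaks by more than 5 ppm, and you would switch to a direct centroid calculator such as emass. Your peptide, however, was made from unlabeled amino acids, and the calmodulin was never in the sample. Natural abundance is what isotopicdist is built for, so keep your simulation.

1. Run fresh calibrant across the same m/z range. If it also reads about 7 ppm high, drift explains your offset.
2. Recalibrate and acquire the peptide spectrum again, with a lock mass if you have one.
3. Check that your formula includes the correct terminal groups, and convert each neutral mass M using m/z = (M + 1.007276z)/z, where z is the charge.
4. Repeat the overlay with the default abundances.

If the positions now agree within the instrument's specification, the spectrum supports the expected composition. Add a fragmentation spectrum if you also need to confirm the residue order.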